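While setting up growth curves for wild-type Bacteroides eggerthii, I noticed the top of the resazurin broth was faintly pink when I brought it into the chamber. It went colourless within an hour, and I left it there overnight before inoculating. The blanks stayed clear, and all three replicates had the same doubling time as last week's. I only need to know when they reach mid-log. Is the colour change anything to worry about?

No, that's normal, and your curves are fine to use. The faint pink meant that a little oxygen had entered the top of the broth outside the chamber, and it cleared as the medium reduced again. You then gave it a whole night before inoculating, and three replicates matching last week's doubling time are good evidence that the cells were unaffected.

To get your mid-log time:

1. Subtract the blank and plot OD600 against time with OD on a log scale.
2. Find the straight stretch and choose an OD comfortably within it, at least one doubling before it starts to flatten. For Bacteroides in rich broth, that is often around 0.3 to 0.5 in a 1 cm cuvette, and usually lower on a plate reader.
3. Read off when each replicate reached that OD and take the average.

Next time, keep the starter age and dilution the same, start checking about an hour early and harvest by OD, since lag varies more between days than doubling time does.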